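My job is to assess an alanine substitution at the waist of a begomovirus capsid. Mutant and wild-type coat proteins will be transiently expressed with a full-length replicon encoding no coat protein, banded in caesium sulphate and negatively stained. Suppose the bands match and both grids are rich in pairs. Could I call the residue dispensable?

Rescue by wild-type protein from the replicon is the obvious worry, but this replicon encodes none. What bothers me is identifying an assembly by overall form, because small things grouped together can imitate one larger thing. In bird tissue, small parasite stages packed into a blood vessel get recorded as a single giant encapsulated stage.

My equivalent would be two isometric shells recorded as one geminate. Full-length DNA allows abundant doubles of this sort even when the interface fails, and they band normally. I could dismiss an essential residue.

That outcome would therefore justify only the words "paired particles". I'll handle both preparations identically and score them blind, accepting as geminate only pairs with a straight dividing line across their whole width. Doubles and singles alone, against a control containing geminates, would mean a disrupted interface. To call the substitution tolerated, I need straight junctions at wild-type frequency.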